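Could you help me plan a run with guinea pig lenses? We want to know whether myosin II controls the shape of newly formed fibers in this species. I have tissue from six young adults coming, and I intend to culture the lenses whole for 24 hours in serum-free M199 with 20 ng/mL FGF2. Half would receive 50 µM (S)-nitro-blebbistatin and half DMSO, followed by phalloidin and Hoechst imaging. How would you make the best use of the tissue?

Spend your first lenses finding the FGF2 concentration that keeps controls looking like fresh tissue. Fix some immediately, and culture others for a day at 0, 0.5, 1 and 5 ng/mL. With the equatorial fulcrum as your landmark, choose the condition that best reproduces the fresh pattern. In mice, that means protrusion-free hexagons on the youngest fibers, followed by a zone with posterior lamellipodia.

Mouse lenses need only about 1 ng/mL. Your 20 ng/mL sounds modest beside explant protocols, but it lies in the range that compacts tips and suppresses protrusions, potentially hiding the drug's action. The mouse guidance is mainly qualitative and is not established for guinea pigs, which is why the pilot comes first.

Next, lower the inhibitor. Mouse fibers respond at 40 µM but look abnormal at 50 µM, so check tolerance at 40 µM and below in your chosen medium. Match DMSO at no more than 0.2%.

Then compare fellow eyes at 37°C in 5% CO₂, obtaining more tissue if necessary. Look for shortened fibers and apically shifted nuclei as signs of inhibition.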